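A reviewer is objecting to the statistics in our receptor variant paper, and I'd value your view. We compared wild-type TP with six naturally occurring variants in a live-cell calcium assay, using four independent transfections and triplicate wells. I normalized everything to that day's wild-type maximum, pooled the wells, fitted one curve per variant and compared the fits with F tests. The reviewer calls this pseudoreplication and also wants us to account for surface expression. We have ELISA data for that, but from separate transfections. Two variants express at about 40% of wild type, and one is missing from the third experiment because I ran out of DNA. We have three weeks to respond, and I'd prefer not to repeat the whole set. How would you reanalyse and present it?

The reviewer is right, but reanalysis should be enough. Average the triplicates and fit each transfection separately, giving n = 4 (3 for the incomplete variant). Use baseline-corrected responses before normalization, since fixing wild type at 100% erases its variance.

Compare pEC50 and log Emax in a mixed model, with variant fixed and experiment random, then Dunnett's comparisons against wild type. This accommodates the missing transfection. Show individual experiments and differences with 95% confidence intervals, keeping normalized curves for illustration.

Present the ELISA alongside, stating that transfections were separate. Don't divide Emax by expression, because receptor reserve makes that relationship nonlinear. If either low expresser looks impaired, compare it with wild type titrated to 40% surface expression using empty vector, in three paired calcium and ELISA experiments. Otherwise, I'd do no new benchwork.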